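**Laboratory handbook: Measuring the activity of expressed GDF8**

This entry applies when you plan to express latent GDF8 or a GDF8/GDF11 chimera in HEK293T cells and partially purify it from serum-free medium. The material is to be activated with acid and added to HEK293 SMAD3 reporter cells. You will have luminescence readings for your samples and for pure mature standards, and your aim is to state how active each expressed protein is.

Each reading arises from the expressed ligand together with a background that acid brings out. In this system, even medium from empty-vector cells signals after acid treatment. Untreated controls miss that contribution, so assigning the whole response to your protein overstates its activity.

1. **Purify an empty-vector mock alongside the sample.** Match every volume and fraction. This is the most important step, because it shows what the preparation does without expressed ligand.
2. **Treat both mock and buffer with acid.** Use HCl to reach pH 2.5, wait one hour and neutralize with NaOH. The buffer reveals effects of the treatment itself.
3. **Plate them beside untreated mock.** Use the sample's working dilution so that the readings are comparable, and measure at 18–24 hours.
4. **Interpret the controls first.** Baseline readings throughout let you analyze as usual. A buffer response calls for better neutralization or buffer exchange, then a repeat. A response from treated mock alone shows that the background depends on the medium.
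5. **If the mock responds, test activated sample and mock with and without 100 nM GASP1.** This GDF8 and GDF11 antagonist blocks most of the signal from these ligand preparations but leaves the background. Verify that it abolishes a comparable dose of pure mature ligand, so that incomplete blockade does not confuse the result.
6. **If you need a corrected value, try subtraction first.** Read concentrations from the matching mature ligand's curve, then take (concentration without GASP1 − concentration with GASP1) × dilution factor. Because its accuracy is uncertain, require agreement across dilutions and recovery of standard spiked into activated mock.
7. **Choose the activation method.** The protease TLL2 avoids the raised background, though it is not known to activate all the complex. Transfect 50 ng of its plasmid per well of reporter cells in a 96-well plate, add latent complex after 24 hours, and include mock, GASP1 and no-TLL2 wells. Use TLL2 whenever background could change your conclusion, and stay with acid when it could not.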